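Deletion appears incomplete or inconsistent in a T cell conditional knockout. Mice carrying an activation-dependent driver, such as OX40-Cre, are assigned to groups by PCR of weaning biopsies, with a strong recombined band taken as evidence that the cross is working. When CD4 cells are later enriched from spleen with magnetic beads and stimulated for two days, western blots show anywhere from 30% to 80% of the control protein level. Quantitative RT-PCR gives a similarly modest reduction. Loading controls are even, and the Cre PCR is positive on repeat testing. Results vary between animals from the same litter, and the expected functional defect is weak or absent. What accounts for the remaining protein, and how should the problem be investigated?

The remaining protein most likely comes from cells that have not yet deleted the gene, or did so too recently to lose the protein. Most splenic CD4 cells are naive, and in these OX40-Cre acts only after activation, so two days is early. Differing proportions of already deleted Tregs and memory cells, plus contaminating cells after bead enrichment, would explain variation between littermates.

The biopsy band does not demonstrate deletion in T cells. The OX40-Cre knock-in also recombines in epidermis and hair follicles, so keratinocytes alone can give a strong band from ear or tail. Assign groups by Cre and flox genotype instead. The band can also reflect an inherited deleted allele, particularly from Cre-positive fathers. Test sorted B cells with a PCR distinguishing wild-type, floxed and deleted alleles, and check controls too, since germline deletion can make them heterozygous.

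The most informative experiment is a time course. Sort naive CD4 cells, stimulate with anti-CD3/CD28 and IL-2, and measure protein, RNA and the intact floxed allele on days 0, 2, 4 and 6. Place a qPCR primer within the floxed exon, because truncated transcripts can persist. A Cre reporter lets you sort recombined cells, although target deletion still needs confirming.

Progressive loss means you should simply assay later. Deleted DNA with lingering protein indicates slow turnover. A persistent or rebounding floxed allele suggests inefficient recombination or outgrowth of escapers, for which flox/null mice can help. If the gene must be absent during initial activation, switch to CD4-Cre or CD4-CreERT2.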